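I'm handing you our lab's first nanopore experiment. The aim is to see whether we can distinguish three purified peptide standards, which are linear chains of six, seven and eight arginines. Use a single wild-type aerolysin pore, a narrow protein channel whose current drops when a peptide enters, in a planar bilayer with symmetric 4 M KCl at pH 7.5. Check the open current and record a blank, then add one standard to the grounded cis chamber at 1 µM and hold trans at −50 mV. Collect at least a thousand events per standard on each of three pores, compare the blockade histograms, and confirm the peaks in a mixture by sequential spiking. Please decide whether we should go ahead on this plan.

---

The value going into each histogram is the fraction of open current remaining during an event. For that to report chain length, the peptide must reach the pore, stay long enough for its level to be measured, and block a reproducibly different amount from its neighbours.

Capture could fail if the polarity were wrong, but arginine chains are strongly positive at pH 7.5, and a negative trans side draws them in from grounded cis. The concentrated salt screens charge, which might reduce capture, but it also raises the current available for separating levels. From what I know of aerolysin specifically, 4 M KCl and about −50 mV are suitable conditions for short arginine peptides.

A more serious possibility is that such small chains pass too quickly, so the filter clips the events and apparent depth reflects duration. Here again I am relying on knowledge of this pore: wild-type aerolysin holds arginine chains of these lengths long enough, roughly on the millisecond scale, to give levels resolved by a single residue. I see no reason to need a mutant pore or another voltage.

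Could a peak move without the length changing? Differences between pores or slow evaporation could shift the absolute current, but expressing blockades relative to the open current removes much of that, and three pores will show what remains. The mixture then puts all three peptides through the same channel under identical conditions. Spontaneous gating could imitate events, but it would appear in the blank. Shorter synthesis products could add minor peaks, but the standards are purified, and sequential spiking ties each main peak to its source. Unequal capture rates could change the peak areas, which would matter for measuring concentrations, whereas your question depends on peak positions. A thousand events is ample to establish those positions and their widths.

None of these objections survives the design. I am confident that you should see three distinguishable populations, with the blockade deepening from six to eight arginines. Go ahead as written.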